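A few micrometres of focus decide whether a laser fastens a fly embryo's outer cells lastingly to the membrane around them. Aimed just below the interface, it makes a tether that later gives under tension, probably through weaker fusion. An observer who misses the release believes that development continued despite immobilised tissue.

Intestinal glands in culture can likewise lose their footing when placed in magnesium-free saline, probably because their attachment proteins require magnesium. Secretion is expressed as a share of the hormone recovered from liquid and cells, so losing cells can make the remainder seem more active.

The chemistry differs, but each number is interpreted as though something were still attached after it has come loose.

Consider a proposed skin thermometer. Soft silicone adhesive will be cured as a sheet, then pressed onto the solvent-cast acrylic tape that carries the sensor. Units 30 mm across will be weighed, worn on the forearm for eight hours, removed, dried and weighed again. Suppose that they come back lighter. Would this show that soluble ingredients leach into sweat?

The silicone corresponds to the tethered tissue and the glands, and removal supplies the stress. Any gel remaining on the arm would be counted as leached material, overstating the loss. Unlike the harmful saline, the stress cannot be avoided, because the device must come off. The bond itself has to be adequate.

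On an acrylic drug matrix, precured silicone bonds poorly, and the remedy is to apply it uncured and heat it in place, probably because liquid wets the surface before crosslinking. For this tape, weak bonding is only suspected. Peel fresh units from a dry test surface, inspect that surface and reweigh them. If gel transfers, dry the tape to under 1% residual solvent and coat it directly, before fitting the sensor. Use 15–20 mg/cm², regarding 10 as borderline for curing, and start with 20 minutes at 80 °C. Confirm that the new units peel intact before attributing any lost weight to leaching.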